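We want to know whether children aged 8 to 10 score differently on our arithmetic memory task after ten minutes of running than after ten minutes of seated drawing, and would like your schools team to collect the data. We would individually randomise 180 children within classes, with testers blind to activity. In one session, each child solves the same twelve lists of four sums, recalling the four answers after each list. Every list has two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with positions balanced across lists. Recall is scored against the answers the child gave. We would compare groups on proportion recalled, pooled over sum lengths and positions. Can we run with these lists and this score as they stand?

The quantity sought is the difference in task score caused by running rather than drawing. Tasks of this kind work because children must hold earlier answers while solving later sums, so the sums need to be manageable and the memory load demanding enough to separate performances.

Small additions and subtractions are within the expected competence of children aged 8 to 10. Retaining four answers while calculating should be challenging, since each sum interrupts rehearsal. A fixed list length could be too coarse if only perfect lists earned credit, but here each child receives credit across 48 answers. The last answer in a list should be easy and the earlier ones harder, making a general floor or ceiling unlikely.

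Sum length needs more thought. A long sum delays recall of the answers already held, so lists with late long sums should be harder than lists that begin with them. That would complicate a comparison of recall for long and short sums. However, the planned score pools lengths and positions, and both groups receive identical, balanced lists, so list composition favours neither.

Running might also change the arithmetic itself. Scoring against the child's own answers prevents a calculation error from automatically counting as forgetting. Faster calculation could shorten the wait before recall and raise the score without any change in memory capacity. Yet that would still be a real effect of activity on this task, which is the stated question.

Fatigue and interference from earlier answers may accumulate over twelve lists, but both groups face the same demands, and any difference in how they cope also belongs to the effect. Individual randomisation within classes balances ability and teaching in expectation, while blinding guards against testers pacing or prompting the groups differently.

Finally, with 90 children per group, the standard error of the difference is about √(2/90), or 0.15 standard deviations. This gives roughly 80% power for a difference of 0.42 standard deviations, enough to test for a moderate effect.

None of these considerations undermines the intended comparison. The study can run with these lists and the pooled score as they stand.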